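Polyethylenimine is used to carry gene editor DNA into cultured cells, with the aim of making a lastingly edited population. Yet the edited share can shrink after the first few days. The cells that received most editor probably also received most of this toxic reagent, and their neighbours outmultiply them.

Dividing T cells with an HIV reporter similarly lose integrated copies, probably because cells expressing viral genes fall behind. Counting late can then conceal the effect of an integration inhibitor that also silences the virus. Both cultures drift towards whichever members carry the lightest load.

Worked case.

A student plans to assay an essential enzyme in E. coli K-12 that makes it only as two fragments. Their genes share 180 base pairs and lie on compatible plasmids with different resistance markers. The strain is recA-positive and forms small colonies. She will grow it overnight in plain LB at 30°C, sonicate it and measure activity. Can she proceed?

The load here is a divided enzyme, and the overnight culture provides the generations. The favoured cells would have to arise first, but recombination between the shared sequences could create them. Their intact enzyme would inflate the activity attributed to the fragments.

For this bacterium that remains a suspicion. In budding yeast living on overlapping halves, however, full-length protein can reappear in one nonselective night, whereas continuous double selection can keep it undetectable. Being essential does not protect the arrangement. She should first add both antibiotics to every plate, starter and main culture. Because recombinants could retain both markers, she should also immunoblot each lysate for both fragments, alongside intact enzyme, and assay only those lacking the full-length band.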